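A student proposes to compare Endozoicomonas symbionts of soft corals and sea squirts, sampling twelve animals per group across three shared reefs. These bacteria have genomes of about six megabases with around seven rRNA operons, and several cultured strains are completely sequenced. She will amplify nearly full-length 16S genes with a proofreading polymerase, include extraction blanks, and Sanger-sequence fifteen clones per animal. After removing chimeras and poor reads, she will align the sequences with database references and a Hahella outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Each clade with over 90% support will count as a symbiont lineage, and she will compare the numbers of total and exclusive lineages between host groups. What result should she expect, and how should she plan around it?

She will probably obtain many well-supported clades, some apparently exclusive to one host group. Whether that reflects the symbionts depends on what else can separate her sequences.

Shared reefs limit geographical confounding, provided both groups are sampled at each. Blanks address reagent contamination, while proofreading and chimera removal should keep most artificial sequences from forming convincing clades. Fifteen clones per animal will miss rare types, so exclusive can only mean undetected in the other group, but equal effort still permits a comparison of common ones.

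The harder problem is that each clone samples one operon, and each bacterium has around seven. Those copies need not be identical, and my background understanding is that they can differ appreciably within Endozoicomonas. A single strain could therefore contribute several distinct sequences. Because these are real variants that recur across animals, they would pass every quality filter and could form separate clades with excellent support. Bootstrapping measures how consistently the alignment supports a branch, and cannot tell whether two branches came from the same cell.

Would that inflation cancel between hosts? Only if their symbionts have similar variation among copies, which she has no reason to assume. Corals carrying one strain with divergent operons could appear richer than sea squirts carrying two strains with uniform ones. A single host-specific strain could count as several exclusive lineages, and sparse sampling could make the copies of a shared strain look exclusive by chance. I am fairly confident that her rule risks overcounting, although its size and any bias between hosts remain unknown.

The complete genomes let her test this before collecting anything. She should extract every 16S copy, label each by genome, and run them through her intended alignment and tree. If copies from one genome fall into separate supported clades, the rule has failed on a known answer. She should then define non-nested lineages broadly enough to keep each genome's copies together, fix that definition in advance, and proceed with the survey, reporting the counts as conservative 16S groups. Only host differences that survive this merging deserve a biological interpretation.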